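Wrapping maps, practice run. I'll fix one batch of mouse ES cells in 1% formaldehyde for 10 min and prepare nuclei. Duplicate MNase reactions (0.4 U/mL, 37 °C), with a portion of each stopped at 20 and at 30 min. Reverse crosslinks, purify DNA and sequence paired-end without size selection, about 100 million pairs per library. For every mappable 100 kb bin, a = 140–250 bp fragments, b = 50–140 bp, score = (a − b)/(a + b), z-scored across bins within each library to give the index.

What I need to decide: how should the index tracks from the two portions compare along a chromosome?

I start with what MNase does besides cutting linkers. It also trims nucleosome ends and cuts within the wrapped DNA, especially at AT-rich sequence. Another ten minutes will move some fragments from above 140 bp to below it, so I expect lower raw scores at 30 minutes. However, z-scoring within each library removes any common shift or change of scale. To alter the track, the extra digestion would have to reorder the bins. Accessible or AT-rich regions may progress somewhat faster, but these portions differ only 1.5-fold in digestion time and share the same preferences. Substantial reordering seems unlikely unless digestion nearly exhausts one size class.

Next I consider whether the other steps distort the size ratio. Formaldehyde holds histones in place but also captures other proteins that protect short fragments, and preparing nuclei can remove loosely bound ones. Both happen before the split. Stopping, heating and purification should treat the portions alike, although cleanup and library amplification favour certain lengths even without deliberate size selection. A uniform loss of short fragments would change the scores while largely preserving their order. These effects bear on whether the index measures wrapping alone, but give me little reason to expect disagreement.

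Finally, z-scoring could magnify noise if the real variation were tiny. With 100 million pairs across roughly 25,000 bins, I have a few thousand fragments per bin, giving a rough counting error of 0.015 to 0.02 in the score. Regional differences of several hundredths should show, particularly across neighbouring bins.

I expect the 20 and 30 minute index tracks to nearly overlie each other, with the same broad peaks and troughs, similar amplitudes and no overall offset. There will be some bin-level scatter, including sign changes near zero, which I can judge against the duplicate reactions.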